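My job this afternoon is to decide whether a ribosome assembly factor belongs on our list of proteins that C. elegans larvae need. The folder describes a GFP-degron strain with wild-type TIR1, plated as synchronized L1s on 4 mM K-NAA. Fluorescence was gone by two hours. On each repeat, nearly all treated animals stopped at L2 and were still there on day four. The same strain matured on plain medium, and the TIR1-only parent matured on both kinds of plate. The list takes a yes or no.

Only one auxin was used, so I should think about whether that could change my answer. It matters when worms develop normally or show only a weak defect. IAA and K-NAA can produce different phenotypes from the same target, and GFP clearance cannot say which will be more severe. A negative therefore has to hold on each at 4 mM, with its own control.

These larvae arrested, though, and did so every time. There is no negative here to be false. Even normal growth on IAA would not cancel the arrest on K-NAA, so adding IAA could not alter the entry.

That leaves the ordinary checks. The parent grew up on K-NAA, which argues against the compound simply being toxic. The tagged strain grew up without it, so the tag alone does not block development. The animals were still larvae on day four, which supports arrest over a short delay.

I am entering yes. I will record the phenotype as "L2 arrest on 4 mM K-NAA" and move on.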